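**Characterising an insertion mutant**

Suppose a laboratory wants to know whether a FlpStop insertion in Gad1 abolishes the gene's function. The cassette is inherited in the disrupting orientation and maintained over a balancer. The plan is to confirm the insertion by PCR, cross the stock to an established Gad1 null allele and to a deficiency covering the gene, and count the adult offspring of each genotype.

FlpStop alleles need special care when tdTomato is used to report inversion in a chosen cell type. The conditional Gad1 allele, for example, leaves adult Mi1 neurons dark despite GAL4 and Flp, although it labels many other neurons. In such work, each pairing is piloted, and a dark allele is tried with a pan-neuronal driver before being rejected.

Here, the cassette is already in the disrupting orientation when the animal inherits it. Every cell carries it that way from the start. No somatic inversion is required, and nothing is scored by fluorescence, so the ordinary tests for a mutant apply.

First, extract genomic DNA from the stock and amplify across the junctions between the cassette and the surrounding gene. Choose primer pairs that distinguish the two orientations. Include wild-type DNA and a reaction without template, so that nonspecific products and contamination can be recognised.

Second, cross the balanced stock separately to the balanced null and deficiency stocks. Using both testers guards against mistaking an unrelated shared mutation for a defect in Gad1. Set up parallel crosses with the non-disrupting version of the insertion, if available, to show whether the effect depends on orientation.

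Third, score all emerging adults for balancer markers. When both parents carry a balancer and offspring with two balancers die, about one third of adults should lack a balancer if the alleles complement fully. Count enough flies for the absence of that class to be convincing.

Finally, interpret the counts. Gad1 is essential, so loss of the non-balancer class with both testers indicates failure to complement and supports a strong loss of function. Survivors indicate that some function remains. If PCR confirms the disrupting orientation and the allele fails to complement both testers, use it as a whole-animal loss-of-function mutant.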